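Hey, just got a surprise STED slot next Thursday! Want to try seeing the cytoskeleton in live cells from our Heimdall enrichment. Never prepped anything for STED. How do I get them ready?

I'd try SPY650-FastAct, which suits the 775 nm depletion laser and needs no genetics. Get the original, without the X suffix. It labels cell bodies and protrusions in live Lokiarchaeum, where FastAct_X and SiR-actin barely stain, possibly because they bind its actin poorly. Heimdall may differ, so test your enrichment on a confocal before Thursday.

- Stain anaerobically in the culture's own medium. Start with FastAct stock at 1:1,000 for at least three hours, with a DMSO control. If you have SiR-actin, try 0.2 and 1 µM alongside. If signal is poor, check whether the reducing medium is dimming the dye.
- Handle the cells gently, because protrusions break easily. Use wide bore tips, skip washes and concentrate by settling where possible.
- Mount in the anaerobic chamber on #1.5H glass. Poly-L-lysine helps hold cells for STED but can slow protrusions, so omit it when filming movement. Use a spacer, seal with VALAP and let cells attach while they stain. Leave plastics in the chamber overnight beforehand, since they release oxygen.
- Find cells in transmitted light or gentle confocal mode. Shape and actin signal suggest Heimdall, but confirming identity takes FISH on a parallel sample. Bring unstained cells to check autofluorescence.
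- Start with 640 nm excitation, 25 to 30 nm pixels, a small field and roughly 10 to 20% depletion power. Increase it only while detail improves, and avoid dark mineral particles, which absorb the beam and heat up.

Take a confocal image before and after each STED scan so you can spot bleaching or retraction. Expect only a few good frames per cell, and bring several sealed chambers. FastAct can slow protrusion growth, so measure any rates in unstained cells. If cells drift, a thin pad of low melting agarose made in anoxic medium will help hold them.

Prepare a formaldehyde fixed backup too, and check that it stains. Today, order the dye and ask the facility whether they have the 775 nm line, as that decides your fluorophore.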